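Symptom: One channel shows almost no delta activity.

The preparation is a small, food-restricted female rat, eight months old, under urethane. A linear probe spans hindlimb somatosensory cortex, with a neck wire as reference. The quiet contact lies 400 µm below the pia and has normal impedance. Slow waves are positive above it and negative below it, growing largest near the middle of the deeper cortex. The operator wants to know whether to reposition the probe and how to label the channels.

Likely cause: The contact sits at the normal adult polarity reversal in layers II–III.

What to rule out: Reading depth from adult landmarks fails in pups aged 14–16 days. Their layers are already about adult thickness, but their middle-layer synaptic currents are weak, leaving a layer VI generator dominant. Their waves reverse gradually around 750–900 µm, and a contact at 400 µm is positive. This rat is eight months old. The shift arises from immature circuitry, so her small body gives no reason to expect it or to rescale the depths.

Action: Leave the probe in place and use the adult profile.

1. Compute mean squared voltage at 0.5–3 Hz on each channel and confirm a sharp trough near 400 µm.
2. Overlay simultaneous waves from either side of the trough to confirm their opposite signs.
3. Label the reversal as layers II–III and the largest negativity as layer V.
4. Keep the quiet channel in the depth profile, but use a layer V channel to detect waves.

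Routine track histology can confirm the labels.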